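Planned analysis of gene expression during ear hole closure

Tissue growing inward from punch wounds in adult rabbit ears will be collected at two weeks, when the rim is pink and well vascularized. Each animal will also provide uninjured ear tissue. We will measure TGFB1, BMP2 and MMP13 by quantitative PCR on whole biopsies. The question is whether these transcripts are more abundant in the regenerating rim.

We will normalize to validated reference genes, compare paired samples and report tissue fold changes with confidence intervals. A vascular rim would need extra attention in an animal with nucleated erythrocytes: in newts, these cells express such genes and collect in blastema vessels, which can mimic induction in resident cells. Findings differ among laboratories, so readers adapting this plan to such species should test that possibility themselves. Mature rabbit erythrocytes are enucleated, which removes this concern. The standard paired analysis will therefore proceed without a red cell purification step.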